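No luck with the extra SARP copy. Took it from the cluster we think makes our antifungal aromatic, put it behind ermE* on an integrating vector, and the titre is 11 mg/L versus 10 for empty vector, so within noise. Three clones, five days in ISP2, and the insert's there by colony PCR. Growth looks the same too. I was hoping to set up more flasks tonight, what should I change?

Use tonight's flasks to check that the SARP is working and that this is the right cluster. Run both strains in triplicate in ISP2 and a second medium such as R5A, save mycelium for RT-qPCR at 24, 48 and 72 hours, and measure titres on days 3, 5 and 7.

1. If SARP and biosynthetic transcripts rise but titre doesn't, suspect the wrong cluster or limited precursors. Look for other peaks increasing, starting with your existing chromatograms.
2. If only the SARP transcript rises, check the start codon and ribosome binding site, which some ermE* vectors lack. If both are sound, this regulator probably isn't limiting.
3. If neither rises, sequence the construct and try kasOp*.

Before optimising further, disrupt a core biosynthetic gene. If the antifungal persists, move to another cluster. Among type II PKS candidates, try one with genes for your compound's distinctive decorations, even if its core genes match published ones less well. That clue doesn't always hold, so confirm by knockout.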